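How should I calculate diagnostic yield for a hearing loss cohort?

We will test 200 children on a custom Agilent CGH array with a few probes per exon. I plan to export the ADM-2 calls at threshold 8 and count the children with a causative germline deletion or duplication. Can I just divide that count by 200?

Those calls arise from scoring runs of probes by amplitude and length against noise. Threshold 8 can therefore admit long, shallow artifacts while missing real exon deletions, understating your yield. Compared with 6, expect about half the true calls to vanish, mainly short ones. That figure is rough, coming from one design and counting unvalidated database matches as true.

Call at 6, filter for strongly shifted probes, and inspect every profile, including rejected and uncalled regions. Confirm reportable variants independently, then divide the number of children with confirmed causative findings by the number successfully tested.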